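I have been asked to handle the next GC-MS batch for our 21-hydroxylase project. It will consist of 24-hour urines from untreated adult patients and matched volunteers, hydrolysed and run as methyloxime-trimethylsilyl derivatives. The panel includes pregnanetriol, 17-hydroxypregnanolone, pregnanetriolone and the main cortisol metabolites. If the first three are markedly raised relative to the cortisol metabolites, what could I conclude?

A fixed panel assumes that I know how the accumulating precursor is excreted. That assumption can break when markers cross between species with different enzymes. Deficient mice accumulate progesterone and hydroxylate it heavily, so their marker in both sexes is tetrahydroprogesterone with three more hydroxyls, which a human list would miss. Their tetrahydrocorticosterone helps only in females, being undetectable even in normal males.

This batch, though, comes from people, the species in which the panel was established. Human adrenals express CYP17A1, so the block raises 17-hydroxyprogesterone and 21-deoxycortisol, and my three markers are their recognised urinary products.

The proposed pattern would be strong biochemical evidence of 21-hydroxylase deficiency. I will use the standard panel, calculate the usual precursor-to-product ratios and report them against our adult reference ranges.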